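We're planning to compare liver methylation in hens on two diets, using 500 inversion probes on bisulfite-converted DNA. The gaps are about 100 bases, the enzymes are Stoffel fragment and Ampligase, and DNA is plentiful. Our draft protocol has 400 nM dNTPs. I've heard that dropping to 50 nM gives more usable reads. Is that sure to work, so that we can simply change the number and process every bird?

No, it isn't sure, because labs have had differing results. It is the right first thing to try, though. With your enzymes and converted DNA, 5–50 nM can put inserts in as many as about 60% of reads, while 500 nM can give a smaller share, or even none.

Take one liver sample and capture it twice at each of 5, 50, 400 and 500 nM. Give every reaction 100 ng of converted DNA and a 16-hour fill at 50 °C. Low dNTP won't make up for scant input, a short fill or a hotter capture.

Judge the libraries from their sequences, since circles without inserts also raise the measured concentration. Treat fewer than five bases between the arms as no insert. Then compare the insert fraction, the unique on-target molecules and the coverage at one common depth.

Should only the insert fraction rise, try size selection, and should every level do badly, redesign the probes. If 400 nM matches the low levels, leave your draft at that. If a low level wins, process every bird with it.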